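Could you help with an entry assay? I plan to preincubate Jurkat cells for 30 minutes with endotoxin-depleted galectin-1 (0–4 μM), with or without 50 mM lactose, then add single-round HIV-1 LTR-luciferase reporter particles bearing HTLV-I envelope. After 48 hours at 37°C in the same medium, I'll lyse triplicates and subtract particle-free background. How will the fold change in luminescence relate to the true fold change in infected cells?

I start with what luciferase infectivity assays assume: treatment leaves both cell growth and light per infected cell unchanged. That suits robust indicator lines given inert entry inhibitors. Jurkat cells respond to galectin-1, and the HIV-1 LTR responds to T-cell activation, so I need to weigh both assumptions.

Could promoter stimulation masquerade as entry? Lactose would block both, and particle-free wells contain no reporter, so neither control separates them. But explaining a severalfold rise would require severalfold more expression per provirus. Galectin-1 is a weak, partial T-cell stimulus, and assuming your vector encodes Tat, the LTR is already strongly driven. The lectin also tends to lose activity through oxidation in medium, so its effect should be strongest during attachment, well before most reporter expression. I'd expect a modest transcriptional contribution at most.

Could cell death distort the result? Galectin-1 can kill Jurkat cells, but pronounced killing generally needs roughly 10 μM or more, helped by reducing conditions. Some loss at 4 μM is possible and could flatten the top of the curve, though dead cells would also reduce the true infected count.

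I therefore expect the background-subtracted fold change to approximate the fold change in infected cells, provided infection is low enough that most carry one provirus and the signal is well above background. Most likely both rise with galectin-1 and return towards baseline with lactose, compared with lactose alone. To confirm that a small increase reflects entry, I'd add galectin-1 to some wells after infection and particle washout, expecting little change in light or viable cell count.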